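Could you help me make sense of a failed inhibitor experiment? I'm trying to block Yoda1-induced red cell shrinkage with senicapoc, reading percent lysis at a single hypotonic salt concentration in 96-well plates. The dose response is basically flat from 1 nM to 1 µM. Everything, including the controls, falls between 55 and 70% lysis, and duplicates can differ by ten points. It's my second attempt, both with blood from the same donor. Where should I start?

Start by getting a clear difference between DMSO and Yoda1 alone. Your controls overlap, so you can't yet judge senicapoc. Run both across 0 to 0.9% NaCl in triplicate, with 0.05% steps between 0.2 and 0.6%. Try fresh cells at 2% hematocrit with 10 µM Yoda1 for 30 minutes at 37 °C.

- If the curves overlap, the cells probably aren't shrinking, which is my first suspicion. Use HEPES saline with 2 mM calcium, about 4 mM potassium and no albumin or EDTA. If you need RPMI with Albumax, include 6 and 24 hour samples, since 1 µM Yoda1 can take about 6 hours to shrink cells detectably there, probably because calcium is low. Dilute Yoda1 just before use, since it precipitates. A23187 at 1 µM should shift the curve, and if only that works in saline, replace the Yoda1.
- If Yoda1 shifts lysis toward lower salt, choose the concentration with the widest gap for your inhibitor plate.
- If replicates still scatter, suspect handling, because small salt errors matter on this steep curve. Add 10 µL of well-resuspended cells to 240 µL of bulk-prepared solution, mix consistently, spin, and read bubble-free supernatant in a fresh plate at 540 nm against water lysis.

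Then preincubate with 1 µM senicapoc for 15 minutes, with matched DMSO, before repeating the titration. If it fails, lower the Yoda1 and compare with 10 µM TRAM-34 to check your stock. A second donor can wait until the controls separate.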